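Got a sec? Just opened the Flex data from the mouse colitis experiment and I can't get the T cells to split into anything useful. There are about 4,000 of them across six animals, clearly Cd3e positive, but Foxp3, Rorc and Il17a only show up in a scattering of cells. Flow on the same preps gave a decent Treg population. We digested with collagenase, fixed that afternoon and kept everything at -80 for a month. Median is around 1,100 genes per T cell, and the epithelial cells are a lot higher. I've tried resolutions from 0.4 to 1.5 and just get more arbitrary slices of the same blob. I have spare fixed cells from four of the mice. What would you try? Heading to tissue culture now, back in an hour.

I'd first subset the T cells and recompute variable genes and PCA, since changing resolution won't help if the components mainly describe epithelium versus immune cells. Try 1,500 to 2,000 genes, 15 to 20 PCs and resolution 0.6. Your 1,100 genes per cell is workable, and sparse Foxp3 and Rorc are expected. Il17a is often scarce without restimulation.

Next, look at the PC loadings. If Epcam or Krt8 dominate, remove doublets and correct ambient RNA with SoupX or CellBender. If Fos, Jun and heat shock genes dominate, exclude those digestion-response genes from the variable list. Use Harmony only if cells separate by preparation.

Separate CD4 from CD8 cells, then score programs with UCell: Foxp3, Il2ra, Ctla4, Ikzf2 and Tnfrsf4 for Tregs, and Rorc, Il23r, Ccr6 and Il17f for Th17. Compare Treg fractions per mouse with flow, using the same denominator. If Foxp3 stays faint in otherwise convincing Tregs, check its probes in raw_probe_bc_matrix.h5, since a gene can read low when only one works well, and rely on the program score. Mapping to a mouse T cell reference can help if the states remain continuous.

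If that fails, check sequencing saturation. Below roughly 50 to 60%, more reads are worth trying. Otherwise, use the spare cells to enrich for T cells, aiming for several thousand per mouse, but test staining on one aliquot because fixation can destroy epitopes. A month at -80°C is fine with the recommended storage buffer. If Th17 function is the main question, use restimulation and flow on the next cohort.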